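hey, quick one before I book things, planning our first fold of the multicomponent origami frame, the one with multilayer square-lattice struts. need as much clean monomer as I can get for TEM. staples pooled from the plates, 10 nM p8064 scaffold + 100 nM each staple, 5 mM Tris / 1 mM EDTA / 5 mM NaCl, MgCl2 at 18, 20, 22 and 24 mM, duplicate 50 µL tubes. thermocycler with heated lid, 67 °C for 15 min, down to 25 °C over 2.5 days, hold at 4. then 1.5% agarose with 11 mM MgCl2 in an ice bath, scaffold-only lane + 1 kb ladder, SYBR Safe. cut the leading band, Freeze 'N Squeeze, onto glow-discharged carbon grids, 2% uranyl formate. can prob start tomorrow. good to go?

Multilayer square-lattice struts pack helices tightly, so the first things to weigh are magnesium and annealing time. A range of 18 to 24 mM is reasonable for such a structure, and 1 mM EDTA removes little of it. Does the frame need 2.5 days, though? Once folded, frames kept warm in that much magnesium could associate. The timing isn't predictable from the design, but experiments on a few similar structures suggest that they fold within hours at about 65 to 58 °C, and further warmth mainly adds multimers and aggregates.

Keep your mixtures and reprogram the cycler. Hold 67 °C for 15 minutes, step from 65 to 58 °C at 30 minutes per degree, then cool straight to 4 °C. After those 4¼ hours, run your gel, inspect the slower bands and wells, and image the leading band. If folding is incomplete, suspect a lower window and shift the steps down, still finishing with quick cooling.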